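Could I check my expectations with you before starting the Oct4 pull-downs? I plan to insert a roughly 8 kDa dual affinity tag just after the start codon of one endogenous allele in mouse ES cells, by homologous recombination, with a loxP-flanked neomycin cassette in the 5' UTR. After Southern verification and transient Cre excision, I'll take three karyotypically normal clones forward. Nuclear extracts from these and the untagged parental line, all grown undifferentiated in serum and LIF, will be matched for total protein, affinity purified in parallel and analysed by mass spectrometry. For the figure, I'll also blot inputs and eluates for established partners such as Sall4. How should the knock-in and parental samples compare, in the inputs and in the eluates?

Let's ask what separates our clones from the parental line besides the affinity handle. One allele retains a loxP site in its 5' UTR and has a new start to its coding sequence, either of which could change Oct4 output. Depending on orientation, loxP can also introduce upstream ATGs, so we should check the sequence. Matching total protein would not cancel such an effect.

How large would it need to be? Even halving that allele's output leaves roughly 75% of normal Oct4, before any feedback compensation, which is compatible with self-renewal. We would mainly lose bait yield. Changing the partner pool substantially would require a shift in cell state, which is unlikely across three undifferentiated clones.

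We should therefore expect similar Sall4 and other partner levels in all inputs. An Oct4 blot should show one main band in the parental line, and that band plus another roughly 8 kDa higher in the knock-ins, with a broadly similar total, although the two bands need not be equal. Knock-in eluates should contain tagged Oct4 and clearly enriched Sall4 and other partners, perhaps with a little untagged Oct4. Parental eluates should show little or none of these, with similar bead background by mass spectrometry.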